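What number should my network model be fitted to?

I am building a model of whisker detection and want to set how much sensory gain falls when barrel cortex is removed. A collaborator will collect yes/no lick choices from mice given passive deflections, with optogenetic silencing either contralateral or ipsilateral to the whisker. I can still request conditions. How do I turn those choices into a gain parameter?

Most people would fit two psychometric curves and take the ratio of their thresholds. That would load a decision shift into your gain parameter. Contralateral silencing tilts answers toward "no", while ipsilateral silencing tilts them toward "yes", including on blanks, so the ratio overstates the loss.

Since the pattern varies between labs, have your collaborator measure it. Request interleaved laser-off trials for each side, blanks and near-threshold deflections, recordings confirming suppression, and a control with visible light kept out of the brain. If ipsilateral answers move, request bilateral silencing at matched light per site. This largely cancels the bias, which you should verify in their data.

For each condition, calculate d′ = z(hits) − z(false alarms), using rates. Make the model reproduce that along with the raw curves and false alarms. Avoid fitted slope, which tracks sensitivity unreliably here.

Allow some real loss, because contralateral silencing also lowers near-threshold d′. Evidence for a modest bilateral loss is weak, and that loss is no validated measure of cortical contribution. Fit gain and a separate decision offset, each relative to laser-off behaviour.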